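When you measure promoter activity in E. coli, the flavin-based fluorescent proteins EcFbFP and PpFbFP can mislead you. Expressed from a strong plasmid T5-lacO promoter in MG1655 in M9 medium, both give steadily falling fluorescence/OD during exponential growth, more so with glycerol than glucose, while YFP stays nearly constant. Taking that ratio at face value, you would report a promoter shutting down when the trend depends on the reporter.

Degradation may contribute, and synthesis may outrun the flavin supply, leaving new protein dark. Alternatively, reporter synthesis may slow while growth dilutes the signal. The advice below holds whichever is right.

Use the flavin-based reporter iLOV instead. It removes the decline with either carbon source and closely follows YFP across a broad range of IPTG levels. It also matches GFP with a constitutive lambda promoter. Adding an LVA degradation tag does not correct EcFbFP.

Good growth and purified-protein properties do not guarantee a faithful signal. Relative to YFP, PpFbFP lengthens doubling time by about half in glycerol, but EcFbFP drifts despite comparable growth. Purified EcFbFP also has the same quantum yield as iLOV and better flavin loading.

Reading fluorescence/OD directly remains right for YFP and iLOV in these aerated, exponentially growing cultures. EcFbFP and PpFbFP still serve to confirm that expression occurred. In rich medium, EcFbFP can track mRNA well, while changing oxygen levels can make YFP an unreliable benchmark as cultures approach stationary phase.

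With other hosts, weak promoters or chromosomal reporters, the decline is not established, but start with iLOV anyway for new flavin reporter constructs. Without oxygen, iLOV fluoresces, but its accuracy is uncertain and YFP and GFP cannot mature, so check it against mRNA.

For aerobic work, build a YFP or GFP benchmark with the same promoter, vector and host. Grow replicate wells of your flavin reporter, the benchmark and nonexpressing cells on one well-aerated plate, using your intended medium and inducer levels. One way to read the flavin signal is at 450 nm excitation and 495 nm emission. Subtract the nonexpressing cells' fluorescence/OD in each channel, then compare trends during exponential growth, for example at OD 0.4 to 0.8. Keep an existing reporter if the trends agree. If only the flavin signal falls, switch to iLOV and repeat, and measure mRNA if iLOV also disagrees.

Above all, choose iLOV and benchmark it in your own conditions before attributing a trend to the promoter.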